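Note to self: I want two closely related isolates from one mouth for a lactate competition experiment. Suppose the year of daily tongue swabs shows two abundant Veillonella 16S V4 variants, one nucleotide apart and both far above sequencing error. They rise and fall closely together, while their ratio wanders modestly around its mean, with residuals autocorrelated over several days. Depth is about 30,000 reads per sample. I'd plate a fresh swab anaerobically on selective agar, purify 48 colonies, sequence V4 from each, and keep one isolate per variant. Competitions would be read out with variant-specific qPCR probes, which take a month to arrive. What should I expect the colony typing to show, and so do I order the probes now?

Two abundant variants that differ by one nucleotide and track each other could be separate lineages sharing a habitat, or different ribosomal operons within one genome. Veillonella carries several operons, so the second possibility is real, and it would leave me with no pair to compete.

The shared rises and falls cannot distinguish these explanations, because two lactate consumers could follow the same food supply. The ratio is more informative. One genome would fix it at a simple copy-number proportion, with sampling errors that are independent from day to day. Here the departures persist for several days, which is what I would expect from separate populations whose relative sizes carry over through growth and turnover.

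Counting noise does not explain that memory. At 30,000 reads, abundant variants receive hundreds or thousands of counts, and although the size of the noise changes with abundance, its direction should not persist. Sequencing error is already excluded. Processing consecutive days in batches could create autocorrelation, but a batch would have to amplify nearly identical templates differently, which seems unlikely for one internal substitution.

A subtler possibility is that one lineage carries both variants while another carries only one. What would that look like in the swabs? If the lineage with both variants dominated, the two sequences would rise and fall almost in step. A smaller lineage waxing and waning over days would nudge their ratio and give the residuals memory. The same would happen if every lineage carried both in different copy proportions. That matches my whole pattern, without needing two independent competitors to remain balanced for a year.

So the autocorrelation may indicate several strains, but it does not show that this nucleotide separates them. Picking more colonies would not help if one variant never occurs alone, and a probe for a sequence present in both competitors would not count either one specifically. Only genomes or pure cultures can settle how the copies are arranged.

I think it quite likely that well-purified colonies will give both bases at the variable position, leaving me without one isolate per variant. I will hold the probe order. Meanwhile I will look for both sequences within finished Veillonella genomes, since drafts often collapse the operons, and read my 48 traces for mixed peaks. I cannot be sure of the typing result, but I am confident the present evidence does not justify buying these probes.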